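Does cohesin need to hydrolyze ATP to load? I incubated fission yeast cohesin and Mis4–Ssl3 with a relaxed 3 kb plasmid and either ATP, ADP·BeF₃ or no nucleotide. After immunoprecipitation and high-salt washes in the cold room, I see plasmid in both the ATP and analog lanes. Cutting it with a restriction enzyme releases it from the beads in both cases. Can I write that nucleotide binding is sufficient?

Bands like yours arise from two kinds of complex. One is fully loaded cohesin. The other is a gripping intermediate, which accumulates without hydrolysis and encloses DNA between the loader and Smc3, before entry into the main ring. That enclosure survives cold salt and lets cut DNA slide out, so it passes both your tests. It could explain your entire analog band.

Warm salt removes the intermediate while loaded cohesin largely stays bound. Repeat all three reactions, stop them in cold 750 mM NaCl, and omit nucleotide thereafter. Capture at 4°C and wash cold, once at 750 mM and three times at 500 mM. **Incubate half the beads in 500–750 mM NaCl at 32°C for 60 minutes**, leaving half in that buffer on ice. Save the supernatants, wash in cold high salt, rinse at 100 mM and elute.

Loading is twice the warm half's DNA divided by total input, judged against the no-nucleotide lane. Confirm that cohesin stayed on the beads and released plasmid is intact, then repeat your digest on whatever survives warming.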